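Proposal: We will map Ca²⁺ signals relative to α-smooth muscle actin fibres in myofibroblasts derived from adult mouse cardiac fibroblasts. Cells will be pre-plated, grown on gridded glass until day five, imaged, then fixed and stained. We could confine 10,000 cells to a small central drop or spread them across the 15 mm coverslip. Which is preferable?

Review: Finding the same cells after staining might seem difficult, but the grid solves that. The choice really sets how the cells live before measurement, and such experience carries forward, much as recently well-fed predatory bugs pass up poor prey, probably thanks to reserves. Thinly plated cardiac fibroblasts become myofibroblast-like in about five days and respond weakly to angiotensin II, which spoils work on unactivated cells.

That is an error only when the acquired state differs from the intended subject, and your subject is myofibroblasts. A dense patch would stay largely negative for the very fibres you want to map. Spread the cells across the coverslip, giving about 60 per mm², and image on day five as proposed.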